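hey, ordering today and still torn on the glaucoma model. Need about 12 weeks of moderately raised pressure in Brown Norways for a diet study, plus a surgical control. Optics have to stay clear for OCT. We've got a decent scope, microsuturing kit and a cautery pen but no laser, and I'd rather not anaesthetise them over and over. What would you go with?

I'd go with the circumlimbal suture. It usually takes one anaesthetic, puts nothing inside the eye to spoil OCT, and can hold a moderate rise for 12 weeks.

1. Order 8-0 nylon on fine needles, topical anaesthetic, antibiotic ointment and rebound tonometer probes. Allow at least 25% extra rats for failures, including controls.
2. Anchor the loop about 1.5 mm behind the limbus with five or six subconjunctival passes, avoiding the big episcleral veins. Check pressure as you tighten, since a large initial spike risks ischaemia.
3. For controls, tie the loop very loosely, with visible gaps above the conjunctiva, or make the same passes and remove the thread. A loop that just lies flat can read normal after surgery, then raise pressure three to five weeks later.
4. Measure awake at the same time of day, daily at first and then weekly. Even loose controls can drift up, so set a rule for keeping them beforehand, such as at least 80% of readings below 20 mmHg.

Cauterising two or three episcleral veins is your fallback if the loops keep slipping, but pressure often fades before 12 weeks. I'd skip microbeads, which can obscure imaging and often need topping up, and hypertonic saline, which needs specialised microneedles and sometimes a second injection.

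Get the rats used to tonometry for a week beforehand. If the diet starts after surgery, randomise by first-week pressure so unequal injury doesn't masquerade as a diet effect.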